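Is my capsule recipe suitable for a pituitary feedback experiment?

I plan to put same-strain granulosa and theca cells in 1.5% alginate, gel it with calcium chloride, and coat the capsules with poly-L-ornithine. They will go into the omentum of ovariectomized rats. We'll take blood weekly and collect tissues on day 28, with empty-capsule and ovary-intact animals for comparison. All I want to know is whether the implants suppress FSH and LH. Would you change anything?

A hasty write-up would take suppressed FSH and LH as proof of lasting, steady estradiol. In some calcium-gelled, coated omental implants, estradiol begins dropping at roughly day 40–60 while both gonadotropins remain low. Not every lab sees a decline with its own design, so people running three-month studies need to track estradiol themselves. In affected capsules of your type, crosslinking with strontium keeps it level through day 90.

You finish on day 28, however, before that decline begins. Calcium suits your question, and changing ions would mean working out new gelling conditions for a period you will never observe.

Take a baseline sample before implantation, then measure FSH, LH, estradiol and progesterone in your weekly bleeds. Compare the gonadotropins with those of the empty-capsule rats to establish suppression, and with those of the intact rats to see how close to normal they come. The steroid measurements will confirm that your own batch is secreting. Describe the outcome as a four-week result, and go ahead with your calcium recipe.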